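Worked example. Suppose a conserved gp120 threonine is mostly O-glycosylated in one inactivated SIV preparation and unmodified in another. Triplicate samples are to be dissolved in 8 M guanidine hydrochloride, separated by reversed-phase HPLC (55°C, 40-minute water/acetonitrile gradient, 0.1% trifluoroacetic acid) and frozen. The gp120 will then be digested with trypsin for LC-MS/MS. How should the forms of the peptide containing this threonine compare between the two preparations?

First consider whether the sugars survive purification, since warm acid could conceivably make a modified threonine look bare. The GalNAc–threonine bond is vulnerable to alkaline elimination, but acid cleavage requires much harsher conditions than roughly pH 2 at 55°C for 40 minutes. Some terminal sialic acid may be lost, which still leaves a glycosylated peptide. Selective loss of the modified protein is also implausible, because one small O-glycan barely changes the chromatography of a protein already carrying over twenty N-glycans. Guanidine and freezing leave the linkage intact, and both preparations receive the same treatment.

Trypsin should therefore release peptides that reflect the starting material. A core 1 glycan, for example, would add about 365 Da, or 656 and 947 Da with one and two sialic acids.

Across the triplicates, the first preparation should give mainly the heavier, glycosylated forms of the peptide, with a smaller amount of the unmodified form. The second should give only the unmodified peptide.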